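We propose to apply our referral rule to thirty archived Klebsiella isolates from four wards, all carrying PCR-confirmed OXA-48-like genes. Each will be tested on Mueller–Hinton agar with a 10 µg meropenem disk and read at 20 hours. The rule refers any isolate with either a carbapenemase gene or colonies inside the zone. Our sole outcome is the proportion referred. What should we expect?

The single reading caught my attention, because a cutoff suited to vigorous growth counts stragglers as absent. In OXA-48-like producers, inner colonies may need 40 hours to show, and some could well be missed here.

To bias your outcome, though, a missed colony would have to change a referral. Every isolate already qualifies through its gene, so expect all thirty to be referred, whatever grows in the zones. A second day of incubation could not move that figure.

Keep the 20-hour reading and report the proportion as proposed. Clear zones will leave heteroresistance undetermined, but your outcome makes no claim about it.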